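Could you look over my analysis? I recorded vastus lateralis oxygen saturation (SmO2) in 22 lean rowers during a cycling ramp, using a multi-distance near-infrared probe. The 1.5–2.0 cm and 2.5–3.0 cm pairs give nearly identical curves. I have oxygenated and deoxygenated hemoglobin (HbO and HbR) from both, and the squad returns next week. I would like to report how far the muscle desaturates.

Your signal comes from light that has crossed skin, fat and muscle. Saturation is derived from the slope of log amplitude against distance, which largely cancels thin absorbers such as pigment. Millimetres of fat do not cancel. Fat desaturates less than working muscle and can blunt both pairs similarly, so matching curves cannot show that dilution is small, even in lean rowers.

When the squad returns, measure everyone's adipose thickness at the probe site. For each pair, calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT, then take the fall from light pedaling to exhaustion.

The main test is to plot and fit fall = a + b × thickness for each pair, reporting b with its confidence interval. A negative slope supports dilution, provided sex or fitness does not explain it. A flat slope across a narrow thickness range is inconclusive.

Also calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering, because muscle holds more hemoglobin than fat.

If falls shrink with thickness, report them as probably attenuated. The fit supplies no correction factor.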